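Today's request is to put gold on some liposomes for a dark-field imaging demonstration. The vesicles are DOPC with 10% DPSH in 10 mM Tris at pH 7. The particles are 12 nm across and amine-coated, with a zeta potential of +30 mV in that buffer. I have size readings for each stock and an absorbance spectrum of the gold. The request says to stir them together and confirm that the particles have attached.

My first question is whether the particles can reach the membrane. DPSH has an anionic phosphate, so these vesicles should be negative. That prevents attachment when the gold is citrate-capped and also negative, especially in low salt. My gold is positive in the working buffer, so the two will attract, and I can mix them as requested with the lipids and pH unchanged.

I will add the vesicles to stirring colloid and give them a couple of hours at room temperature. Oppositely charged particles can clump, so I will set up a few ratios and keep the most heavily loaded one that remains dispersed.

Then I will compare the product with both stocks. I am looking for a Z-average that has grown by something like two particle diameters, along with a narrow distribution and no peak from free gold or aggregates. I will check the spectrum for the strong broadening that accompanies clumping. If those agree, I will report the gold as attached, without claiming Au–S bonds, since attraction alone could hold it there.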